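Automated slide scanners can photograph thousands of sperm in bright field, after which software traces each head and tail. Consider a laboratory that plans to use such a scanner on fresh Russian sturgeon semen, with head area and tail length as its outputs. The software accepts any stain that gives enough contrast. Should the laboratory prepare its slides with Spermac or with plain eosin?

Use Spermac, which makes both heads and tails measurable. Two minutes of eosin swells unfixed heads, and software will faithfully trace the enlarged outline however many cells it scans. Five seconds avoids swelling but outlines heads poorly, and tails remain faint either way.

The complete procedure is 5 minutes in kit fixative, 15 minutes of air-drying at 37 °C, and 1 minute each in A, B and C, with tap-water washes after each and a final air-dry. Check for slight shrinkage against unstained, unactivated cells in phase contrast, then scan the Spermac slides.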